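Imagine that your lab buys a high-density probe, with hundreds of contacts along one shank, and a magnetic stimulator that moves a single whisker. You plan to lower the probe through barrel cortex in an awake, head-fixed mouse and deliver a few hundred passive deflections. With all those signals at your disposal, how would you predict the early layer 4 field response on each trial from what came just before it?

Begin by letting each recording choose its frequency band. You will be tempted to compute the textbook synchronization ratio, 1–5 Hz power over 1–50 Hz power, on every contact. But that band was inherited from anesthesia, and in awake mouse barrel cortex it sells predictability short. Tune it and you explain roughly one and a half times as much held-out variance. After that, pooling contacts along the shank buys you nothing.

So pick one contact near layer 4, and hide 30% of your trials. From the two seconds before each stimulus, compute the ratio repeatedly, sliding the top of the numerator from 5 up to 40 Hz. Pair each version with activation, which is the last 10 milliseconds' average voltage minus the average from −1000 to −200 milliseconds. Have a support vector machine predict the quintile means of the early response's two principal components, and let five-fold cross-validation name the winner. It usually lands near 27 Hz.

Then bring out the hidden trials, and report the variance explained by that one contact with that winning band.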